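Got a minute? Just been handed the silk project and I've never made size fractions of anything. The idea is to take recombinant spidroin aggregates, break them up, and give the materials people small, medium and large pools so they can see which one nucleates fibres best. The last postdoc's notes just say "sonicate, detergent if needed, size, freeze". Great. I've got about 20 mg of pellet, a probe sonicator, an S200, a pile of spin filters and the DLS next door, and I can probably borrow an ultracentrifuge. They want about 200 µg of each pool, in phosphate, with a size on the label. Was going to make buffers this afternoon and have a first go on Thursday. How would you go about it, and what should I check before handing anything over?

I'd sonicate, then use differential centrifugation, since most fragments would hit the S200 void and stick to spin filters. Skip detergent, which affects nucleation, and agree the phosphate concentration and pH today, because both affect spidroin assembly.

On Thursday, suspend 5 mg at 1 mg/mL. Sonicate on ice at 20% amplitude in short pulses, checking DLS every 30 seconds of sonication until size plateaus. Clear at 1,000 g for 5 minutes, then collect pellets at 5,000 g (10 minutes), 20,000 g (30 minutes) and 100,000 g (an hour). Resuspend gently, and adjust speeds if sizes overlap.

Before handover, measure protein concentration, check DLS before and after a trial freeze, and get TEM if possible. Label with hydrodynamic diameter and polydispersity, supply fresh if freezing shifts them, and include the final supernatant as a control.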